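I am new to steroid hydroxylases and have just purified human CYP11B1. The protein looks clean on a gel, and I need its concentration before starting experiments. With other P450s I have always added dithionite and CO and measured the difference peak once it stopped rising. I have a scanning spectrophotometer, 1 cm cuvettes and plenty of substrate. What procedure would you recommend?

With this enzyme, a signal that stops rising can still be too small. Dithionite reduces only some of the CYP11B1, however much substrate you supply, and the remainder disappears in the subtraction. I would measure two samples of about 1 µM.

Give the first 5 mM Cymal-5 and no substrate. This detergent lets wild-type enzyme reach the reduced CO state completely, which you cannot assume of other detergents. Add fresh dithionite, save a spectrum, and bubble CO gently. Follow the absolute spectrum against an enzyme-free blank until the 448 nm peak is tallest. Make sure the ferric band near 392 nm has gone and no P420 bump has appeared at 420 nm. Subtract the saved spectrum and divide ΔA450 − ΔA490 by 0.091 to get µM.

Leave the second unreduced and add 400 µM 11-deoxycorticosterone. When the peak sits near 392 nm and extra steroid has no effect, divide A393 by 0.096. This general coefficient requires pure protein and can include inactive heme.

Multiply both values by the dilution and compare them. If the first sample converted incompletely, rely on the second.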